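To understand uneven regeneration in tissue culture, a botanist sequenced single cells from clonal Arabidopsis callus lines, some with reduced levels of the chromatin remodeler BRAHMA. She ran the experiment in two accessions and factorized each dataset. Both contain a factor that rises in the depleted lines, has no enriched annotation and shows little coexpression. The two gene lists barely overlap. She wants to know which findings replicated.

**1. Weak coexpression appears twice after remodeler depletion. What might that signal?**

Cells may be derepressing different genes, which factorization bundles together without any shared state.

**2. How can she check?**

She should shuffle each gene across cells and refit. Relative to those null factors, top-scoring cells should be less alike, and usage should track within-line dispersion more strongly. She also needs depth matching and independent support, such as chromatin accessibility entropy.

**3. Do mismatched lists mean failed replication?**

No, these properties can recur through different genes. The interpretation is unestablished in plants, so she must test both accessions.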